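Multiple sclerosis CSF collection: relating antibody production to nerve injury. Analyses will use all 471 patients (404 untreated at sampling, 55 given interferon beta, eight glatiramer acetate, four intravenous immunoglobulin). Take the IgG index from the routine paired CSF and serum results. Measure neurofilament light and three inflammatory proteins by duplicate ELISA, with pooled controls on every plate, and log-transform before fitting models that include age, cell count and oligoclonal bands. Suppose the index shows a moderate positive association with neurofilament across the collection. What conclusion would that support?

The IgG index divides the CSF-to-serum ratio of IgG by the corresponding ratio of albumin. It was developed for paired samples from neurological patients, particularly those with multiple sclerosis. It assumes that albumin comes from blood, that both proteins are near equilibrium between compartments, and that their passive entry is roughly proportional.

Intravenous immunoglobulin could violate the equilibrium assumption. A recent infusion raises serum IgG before CSF catches up, temporarily lowering the index, and later equilibration can dilute the relative contribution of locally made antibody. Those individual values may be misleading. However, only four of 471 patients received it, under 1% of the collection. They would need extreme values of both the index and neurofilament to generate a moderate association, and log transformation further limits their leverage. Refitting without them should change very little. Interferon beta and glatiramer acetate add no IgG, and although they can reduce disease activity, 86% of the patients were untreated.

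Barrier leakage is the other plausible concern, because proportionality fails when albumin ratios are very high, allowing the index to rise without local synthesis. If such patients also had more nerve injury, a misleading association could follow. That would require substantial leakage in a sizeable subgroup, whereas the albumin ratio in multiple sclerosis is usually normal or only mildly raised. This collection is therefore well suited to the method.

The result would support the conclusion that greater intrathecal IgG production accompanies greater ongoing axonal injury in these patients. If it persists in the adjusted models, the index carries information beyond age, cell count and oligoclonal band status. It would not establish that the antibodies cause the injury, since both could reflect the same underlying inflammatory activity.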